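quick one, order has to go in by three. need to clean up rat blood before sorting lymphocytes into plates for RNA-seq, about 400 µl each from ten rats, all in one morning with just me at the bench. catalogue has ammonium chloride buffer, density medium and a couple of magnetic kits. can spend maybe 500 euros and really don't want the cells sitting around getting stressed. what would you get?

Get the ammonium chloride buffer. It's quick, well within budget, and the sorter will do most of the purifying. Around 100 ml of working solution covers ten samples with a repeat lysis, so order at least double that. Density medium is fiddly at this volume, and magnetic kits mainly pay off for rare subsets.

I'd run two batches of five, timed to your sorting:

1. Collect into EDTA and add 4 to 5 ml of 1x lysis buffer per sample.
2. Leave for about 5 minutes at room temperature, until translucent red.
3. Top up to 15 ml with cold PBS containing 2% FBS and spin at 350 g for 5 minutes at 4°C.
4. Repeat for 2 minutes only if the pellet is still very red. Pink is fine.
5. Stain for 20 minutes on ice, wash twice to reduce free globin RNA, and filter.
6. Sort live CD45-positive singlets in the lymphocyte gate, then spin the plates and freeze on dry ice.

Add a viability dye, strainer tubes and RNase inhibitor to the order if you're short. A rat erythroid antibody such as HIS49 is also worth having to exclude red cells stuck to lymphocytes, since the usual Ter119 is for mouse. Red cells may still slip through, so check globin per well after sequencing and, if it's common, keep otherwise good wells and include it as a covariate. Label tubes and make the antibody mix before the first bleed.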